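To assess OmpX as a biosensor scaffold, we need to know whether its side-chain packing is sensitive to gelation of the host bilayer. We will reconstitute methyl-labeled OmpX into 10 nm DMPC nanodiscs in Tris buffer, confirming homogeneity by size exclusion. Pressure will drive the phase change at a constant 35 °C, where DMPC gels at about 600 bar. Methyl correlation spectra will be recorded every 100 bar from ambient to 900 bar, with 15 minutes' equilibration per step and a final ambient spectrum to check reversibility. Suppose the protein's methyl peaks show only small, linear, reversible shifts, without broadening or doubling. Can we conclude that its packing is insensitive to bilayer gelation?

Small, linear, reversible shifts are the ordinary response of a folded protein to compression. They demonstrate insensitivity to gelation only if the lipids around that protein actually gelled during the series.

Several possible problems can be set aside. Tris has a small ionization volume, so pressure barely changes its pH. Fifteen minutes should be ample for compression heat to dissipate and for such small bilayers to relax. Size exclusion checks for initial aggregation, and the final ambient spectrum would reveal lasting damage or protein loss. Methyl shifts are also sensitive to rotamer populations and nearby aromatic rings, making them suitable reporters of packing.

The 600 bar figure, however, matches bulk DMPC, which melts near 24 °C and gains roughly 20 °C per kilobar. Reconstitution puts that lipid in a different setting. A 10 nm disc has about 8 nm of bilayer inside its scaffold belt, and a barrel nearly 3 nm wide leaves a ring only about three lipids across. Most lipids therefore touch either belt or barrel, and these boundary lipids participate poorly in cooperative ordering. Nanodiscs can gel, but their transition is broadened and shifted, and any lipid lost during detergent removal shrinks the cooperative fraction further. A symmetric size exclusion peak says nothing about this.

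The margin is also modest, since the 300 bar beyond the nominal transition equals only about 6 °C of cooling, comparable to the broadening. The discs might gel only partly, or order so gradually that a real protein response looks linear. Both cases could give the same spectra as an insensitive protein, and no planned measurement distinguishes them.

The conclusion therefore risks being a false negative and cannot yet be drawn. The series should include a proton spectrum of the lipid acyl chains at each pressure, with some protonated DMPC present, to follow the broadening and intensity loss on gelation. If those signals show a completed transition while the protein shifts remain linear through it, insensitivity is supported at the labeled sites.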